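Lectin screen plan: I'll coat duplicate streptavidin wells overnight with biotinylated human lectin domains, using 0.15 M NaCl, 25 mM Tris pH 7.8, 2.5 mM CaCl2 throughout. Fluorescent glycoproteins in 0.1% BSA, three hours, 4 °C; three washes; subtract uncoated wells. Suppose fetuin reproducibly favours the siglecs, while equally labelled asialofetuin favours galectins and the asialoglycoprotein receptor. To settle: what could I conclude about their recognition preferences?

Let's follow a lectin domain through the assay. It spends the night tethered by biotin in near-physiological salt, meets its ligand in the cold, and then goes through three washes. Calcium is present throughout, so the asialoglycoprotein receptor keeps its binding site loaded. Could that calcium disturb the others? It would have to reverse their preference between two glycoforms, yet siglecs and galectins bind without a metal, and 2.5 mM is close to what they encounter outside cells. We can dismiss that.

During the overnight wait, an oxidation-sensitive domain such as galectin-1 may lose some activity, and during washing, weakly held ligand will escape. Both could lower signals, so we shouldn't rank absolute affinities across lectins. But each lectin has the same history whichever glycoprotein it meets, and reproducible preferences in opposite directions show that functional domains survive to the reading.

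Now we look at what each domain encounters. Fetuin presents glycans largely capped with sialic acid, whose carboxylate engages the siglecs' conserved arginine. Asialofetuin presents the same protein with galactose exposed. The asialoglycoprotein receptor binds that terminal sugar, while galectins gain access to N-acetyllactosamine units previously blocked, especially by α2,6-linked sialic acid.

With equal labelling and background subtracted, we can conclude that these siglecs prefer sialylated glycans, whereas the galectins and asialoglycoprotein receptor prefer the β-galactosides exposed by desialylation. Fetuin carries both α2,3 and α2,6 linkages, so finer linkage preferences would need defined glycans.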